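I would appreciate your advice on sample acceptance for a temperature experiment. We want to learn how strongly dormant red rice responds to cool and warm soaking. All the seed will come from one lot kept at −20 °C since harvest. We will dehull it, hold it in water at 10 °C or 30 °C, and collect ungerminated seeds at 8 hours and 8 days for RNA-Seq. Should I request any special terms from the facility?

The normal terms will do. Special arrangements are worth making when a comparison includes seed afterripened in warm, dry storage. In at least one red rice, 16 weeks of that at 30 °C leaves the imbibed seeds with an RNA Integrity Number (RIN) about two units below that of dormant seeds, even though they germinate fully. An ordinary threshold can then reject one side of the experiment.

Every sample of yours comes from dormant seed stored frozen. Such seed keeps a high RIN when imbibed, generally around 8–9, so there is no reason to budget for a low-scoring group.

Use your established extraction for starchy seeds, spread temperatures and time points across extraction batches, and keep spare powder frozen. If a preparation scores poorly, check its handling and reagents and extract it again. Give all libraries the same kit and RNA input.

Book the run under the facility's usual cutoff of 7 or 8, and replace any preparation that falls short.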